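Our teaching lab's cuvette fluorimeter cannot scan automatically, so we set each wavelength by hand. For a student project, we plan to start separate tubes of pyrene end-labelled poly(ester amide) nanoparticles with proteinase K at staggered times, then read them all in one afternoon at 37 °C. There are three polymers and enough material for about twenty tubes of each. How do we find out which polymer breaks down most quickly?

Treat each polymer's tubes as a time course, with undigested tubes and digestion times from minutes to a day. Excite at 339 nm, locate the maxima near 376 and 387 nm, and divide the second intensity by the first. Subtract the undigested ratio and rank the polymers by how soon the difference peaks.

Although pyrene release suggests a decrease, these particles begin water-like, around 0.61, and rise towards 0.67–0.69. The ratio can top out before breakdown ends and then lose some ground, so picking the highest reading at one shared time could select the slowest polymer.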